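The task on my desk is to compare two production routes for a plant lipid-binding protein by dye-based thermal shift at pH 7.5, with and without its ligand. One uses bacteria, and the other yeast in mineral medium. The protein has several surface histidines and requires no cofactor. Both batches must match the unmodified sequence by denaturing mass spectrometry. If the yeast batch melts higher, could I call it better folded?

Glycosylation is everyone's first thought with yeast, but the mass requirement excludes it.

That leaves the same chain with two different histories. Each route exposes it to different small substances, and any that stay bound to the native form can increase its heat resistance. Such noncovalent baggage is generally lost in a denaturing measurement.

Mineral medium contains zinc and other trace metals, and the histidines could carry some through purification. The yeast batch might then win on contamination, and we'd switch hosts for nothing. I have no evidence of that for this protein, so it needs testing.

A protein that requires no metal can nevertheless acquire some, and may melt higher for it. Before judging folding, I'll split both batches and treat one half of each with Chelex, pre-equilibrated to assay pH, at about 50 mg/mL for an hour. Buffer and ligand get the same treatment separately. After taking out the resin and matching pH and concentrations, I'll run treated and untreated samples in triplicate. If exchangeable metal explains the gap, treatment should close it, as should 1 mM EDTA. In that case I'll identify the metal by ICP-MS and compare the routes on their treated values.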